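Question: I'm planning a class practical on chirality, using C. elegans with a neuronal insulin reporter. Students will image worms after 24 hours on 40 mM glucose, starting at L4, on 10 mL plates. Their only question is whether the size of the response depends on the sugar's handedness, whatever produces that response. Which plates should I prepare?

Best answer: The obvious comparator is L-glucose, and an "inactive" analogue should always give you pause. Any activity it shares with the treatment cancels when you subtract, which matters if you call the remainder the whole effect. Both glucoses can lower this kind of reporter when sorbitol doesn't, so people who treat L-glucose as a pure osmotic control can dismiss a real response.

Your students, though, are asking only whether the two forms differ. Whatever the forms share, osmotic or chemical, is supposed to cancel, so an active L-glucose can't spoil the answer.

Prepare D-glucose, L-glucose and water plates. Spread 400 µL of 1 M stock or water on each, and dry for a day before seeding. Have the class use water to see whether there is a response, then estimate D minus L, with a confidence interval, to see how much handedness matters.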